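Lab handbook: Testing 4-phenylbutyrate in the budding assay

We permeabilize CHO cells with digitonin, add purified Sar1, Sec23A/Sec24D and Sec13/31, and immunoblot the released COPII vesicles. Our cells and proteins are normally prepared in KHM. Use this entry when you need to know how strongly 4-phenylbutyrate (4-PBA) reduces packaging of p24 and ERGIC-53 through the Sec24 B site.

The usual approach is to add drug to a KHM reaction, but KHM contains about 110 mM acetate. Acetate binds the B-site arginines that recognize the carboxylates of export signals and 4-PBA. It can therefore weaken baseline capture and hide part of this millimolar drug's effect. Steps 1–3 matter most.

1. Make the reaction buffer with 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, so that it supplies no competing acetate. Sorbitol is unnecessary.
2. Permeabilize in KHM if convenient, but wash and resuspend the cells in chloride buffer. Keep coat proteins in chloride too, because both can carry acetate in.
3. Balance sodium 4-PBA with NaCl, since sodium acetate would not be an inert control.
4. Per 100 µL, combine cells containing 25 µg protein, 2 µg Sar1, 2 µg Sec23/24, 4 µg Sec13/31, 0.2 mM GTP, 1 mM ATP and an ATP-regenerating system. Titrate 4-PBA around 10 mM.
5. Incubate for only 10 minutes at 37°C to limit post-ER contamination.
6. Include Sec24D L750W to define complete blockade.
7. Check membrane integrity with ribophorin I and a reaction without coat. Avoid calnexin, BiP, GRP94 and ERp57, whose corrected packaging rises severalfold with blockade.
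8. Divide each cargo's treated/control ratio by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, after confirming that they change together. This is needed because blockade also lowers vesicle yield.

Expect 10 mM drug to roughly halve packaging of both cargoes, and the mutant to leave a fifth to a quarter of corrected p24 packaging. Acetate's affinity and the size of its effect on budding are not established. To measure the interference, compare chloride and acetate at equal ionic strength, each with and without drug.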